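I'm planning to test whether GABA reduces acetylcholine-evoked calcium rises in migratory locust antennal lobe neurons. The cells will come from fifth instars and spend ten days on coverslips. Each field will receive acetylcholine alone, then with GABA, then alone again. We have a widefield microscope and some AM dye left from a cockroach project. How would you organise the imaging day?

Get Cal-520 AM before you book the microscope. Cultured migratory locust neurons give very poor cytosolic signals with several widely used AM dyes, and success in cockroaches does not tell you whether yours will work. You could record three flat traces from a neuron that responded every time. With Cal-520, cultures like yours show clear cholinergic responses.

On the day, rinse the coverslips for 10 minutes in L15 buffered with 10 mM HEPES at pH 7.3. Incubate them in the same medium with 8 µM Cal-520 AM at 30 °C for 90 minutes, then rinse away the excess. Record a baseline, a vehicle application and your three treatments, with recovery periods between them.

Close each run with 5 µM calcimycin in medium containing calcium. A strong rise with this ionophore shows that the dye reports calcium, although small transients might still escape detection. Set aside cells without that rise. In the remaining cells that respond to acetylcholine, measure inhibition against the average of the first and last applications.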